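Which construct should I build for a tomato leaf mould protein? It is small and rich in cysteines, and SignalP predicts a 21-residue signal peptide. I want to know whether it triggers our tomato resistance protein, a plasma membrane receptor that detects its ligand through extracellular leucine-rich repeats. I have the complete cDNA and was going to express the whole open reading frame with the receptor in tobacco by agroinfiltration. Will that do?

Yes, build the full-length construct you have planned.

Choosing where to start a secreted protein becomes a problem when its receptor is inside the plant cell. In that setting people remove the signal peptide to keep the protein in the cytoplasm, and an overlong prediction can make them remove residues needed for recognition. They then need to compare full length with several truncations.

Your receptor detects its ligand outside the cell. The protein must be secreted to reach it, so it needs a functional signal peptide. The plant's signal peptidase will make the cut, and you have no boundary to choose. A deletion series would mostly keep the protein away from the place where it is detected.

The ordinary procedure applies.

1. Amplify the spliced coding sequence from the native start codon through the stop codon.
2. Clone it into your usual plant expression vector, verify the insert by sequencing, and transform Agrobacterium.
3. Infiltrate separate patches with the candidate plus receptor, the candidate plus empty vector, and the receptor plus empty vector. Keep the total bacterial density equal.
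4. Include a known extracellular pair, such as Avr4 with Cf-4, to show that the leaves can respond.
5. Score the patches over the following week, and repeat on independent plants with the patch positions changed.
6. Where possible, follow up in tomato lines with and without the resistance gene, particularly if tobacco gives no response.

Necrosis that appears reproducibly with both partners, and with neither alone, is evidence of recognition. If the candidate causes equal necrosis by itself, you cannot attribute the response to your receptor. If the known pair fails, fix the assay before interpreting anything else. As with any transient assay, a negative is more informative once you have confirmed that both proteins accumulate.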